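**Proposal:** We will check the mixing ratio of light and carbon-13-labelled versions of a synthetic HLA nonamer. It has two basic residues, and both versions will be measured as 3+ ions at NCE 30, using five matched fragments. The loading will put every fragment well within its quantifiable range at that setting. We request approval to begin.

**Review:** An inherited setting can penalize a candidate that it wasn't chosen for, as when a fibroblast conversion medium makes glial progenitors seem a poor source of dopamine neurons. This ion may well be penalized. Its charge exceeds its Arg, Lys and His count, so even its fifth strongest fragment could peak in the mid-teens. In a trace assay, using 30 might cost a detection.

To distort a comparison, however, the penalty must fall unequally. These isotopic twins fragment alike, so any loss cancels in their ratio, and signal is ample. I approve the run at NCE 30, with the ratio calculated from matched fragment areas as usual.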